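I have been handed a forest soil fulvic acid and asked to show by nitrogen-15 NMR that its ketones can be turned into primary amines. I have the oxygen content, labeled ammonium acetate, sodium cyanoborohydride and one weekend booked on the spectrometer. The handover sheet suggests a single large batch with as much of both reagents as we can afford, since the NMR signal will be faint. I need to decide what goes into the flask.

My signal depends on how much nitrogen ends up in the recovered material, and more reagent could give me less. With heavy dosing in this reductive amination, extracted nitrogen can drop along with the mass spectral signal, so switching to NMR won't protect me. Nobody has pinned down why, and I can't assume the optimum transfers between materials.

I'll scout with cheap unlabeled salt first. Oxygen in millimoles is milligrams times oxygen fraction over 16. Against that, I'll try 2, 10 and 50 equivalents of ammonium, adding one fifth as much hydride after 30 minutes, with replicates and reagent-free vials. Each gets 2 mg of sample, 1 mL of dry methanol, argon and 48 hours at room temperature. After evaporation, I'll acidify to pH 2 in the hood because of hydrogen cyanide, then extract.

Whichever dose maximizes extracted nitrogen, backed by nitrogen-containing mass peaks, gets scaled up with nitrogen-15 at the same concentrations. If I need more conversion, I'll allow a week and budget for recovering roughly three fifths of the carbon instead of three quarters.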